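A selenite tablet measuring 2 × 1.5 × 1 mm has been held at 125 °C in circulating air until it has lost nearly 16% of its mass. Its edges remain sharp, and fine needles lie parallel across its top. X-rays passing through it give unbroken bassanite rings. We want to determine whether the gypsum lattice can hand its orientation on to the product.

Begin with what each observation samples. Microscopy sees the outside, whereas penetrating X-rays sum over the illuminated volume.

Next, follow the water. Suppose it escapes freely from a depth d, leaving oriented product. Deeper water probably becomes trapped, dissolving gypsum and precipitating bassanite at random, regardless of airflow.

For an idealized cube of side L greater than 2d, the oriented fraction is then f = 1 − (1 − 2d/L)³.

When L greatly exceeds d, f is about 6d/L, so rings and aligned surface needles can coexist. As L falls towards 2d, f approaches one. The test therefore requires reducing L before dehydration.

Accordingly, grind fresh selenite to under 35 µm, give it an hour at 130 °C, and deposit it from absolute ethanol on a carbon-coated grid. Take electron diffraction patterns from several grains, briefly enough to avoid decomposing them. Single-crystal spots from a porous, originally single grain support inheritance.

This model is only a sketch, and d is unknown. Estimate it by applying one diffraction technique across graded thicknesses.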